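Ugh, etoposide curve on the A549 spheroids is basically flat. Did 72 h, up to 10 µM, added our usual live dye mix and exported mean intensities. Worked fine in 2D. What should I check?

My first suspect is the mean intensity readout, followed by real resistance in 3D. Etoposide often arrests growth before it kills, and a smaller spheroid with a healthy rim can be just as bright per pixel as a control.

The quickest check is to reopen your images and plot projected area against dose. If area falls, you already have a response to fit. In order, I'd consider these causes:

- The mean is hiding the effect. Segment in brightfield if you have it, and export area and background-subtracted integrated intensity. If your mix includes LysoTracker Deep Red, its mean can even rise slightly during arrest, while its total tends to fall with the amount of viable tissue. Confirm that against ATP in A549. Check for saturated pixels too, since they flatten curves.

- The dose or duration is insufficient. Spheroids contain more quiescent cells with less topoisomerase II alpha, so 10 µM can fall short despite working in 2D. Run half-log steps from 0.1 to 100 µM and read at both three and six days. Match DMSO throughout, ideally at 0.2% or less.

- The dyes are only reporting the surface. Monolayer staining times are often too short, and calcein AM, if that's in your mix, is largely trapped by the outer cells. Look for a bright ring in the controls and compare your usual incubation with two to three hours (about eight for LysoTracker Deep Red, which normally stains mainly the rim). If the centre stays dark with other live dyes, rely on size plus a dead-cell dye.

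- The controls are barely growing. That leaves little growth for etoposide to inhibit. If vehicle spheroids don't roughly double in volume during treatment, seed fewer cells, aiming for 300 to 400 µm at dosing.

On the next plate, image before dosing so each spheroid has its own baseline, include 1 to 2 µM staurosporine as a kill control, and treat a monolayer with the same dilutions to confirm the stock. If staurosporine visibly damages the spheroids without changing your numbers, the readout is at fault.

If imaging stays ambiguous, finish with CellTiter-Glo 3D. Unchanged size and ATP, with growing vehicle spheroids and working positive controls, would mean the resistance is real.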